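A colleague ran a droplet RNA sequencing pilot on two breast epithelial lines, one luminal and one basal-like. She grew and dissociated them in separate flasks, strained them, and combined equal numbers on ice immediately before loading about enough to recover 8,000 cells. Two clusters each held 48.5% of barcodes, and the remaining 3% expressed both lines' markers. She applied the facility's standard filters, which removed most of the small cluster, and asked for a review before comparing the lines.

The first thing most analysts would do is compare the mixed cluster with the doublet rate expected from loading, then filter at that rate. That is the right approach for this pilot.

The loading figure becomes misleading when two cell types were neighbors in an epithelium. Their junctions can outlast digestion and sorting, so they enter droplets already paired, and estimated rates can approach 30%. Such material calls for a higher starting rate and a comparison with a synthetic mixture of the parents. Her two lines, however, grew in separate flasks and met only in a cold suspension just before loading. They had no opportunity to form junctions with each other, so mixed droplets should arise by chance, which is what the platform's figure describes.

The review can therefore follow the ordinary steps.

First, look up the expected rate for the number of cells recovered. On a chip rated at about 0.8% per thousand cells, 8,000 cells gives roughly 6%.

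Second, work out how many doublets should contain one cell of each line. With equal input, the share is 2 × 0.5 × 0.5, or one half. About 3% of all barcodes should thus be mixed, which matches her cluster.

Third, confirm that the facility's doublet caller used the loading-based rate, and drop the remnant of the mixed cluster along with the flagged barcodes. Pairs from the same line are harder to detect, as in any run, but they cannot produce a cluster bearing both lines' markers.

Fourth, inspect the usual gene count and mitochondrial filters for each line, then normalize and recluster the retained cells.

Finally, record the expected rate and the number of barcodes removed in the methods.

Her handling of the small cluster was sound, and it gives no reason to raise the expected rate or change the digestion. She can go ahead with the comparison.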